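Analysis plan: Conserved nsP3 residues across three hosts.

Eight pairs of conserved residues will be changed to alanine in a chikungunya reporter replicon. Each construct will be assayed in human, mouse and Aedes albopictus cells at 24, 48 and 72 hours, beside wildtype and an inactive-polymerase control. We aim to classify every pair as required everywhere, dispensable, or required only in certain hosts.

Before classifying any mutant that works in only some lines, we will sequence its mutated site from the cells giving signal at 48 to 72 hours. Reporter values cannot settle the class. For at least one chikungunya double-alanine replicon, poor mammalian activity accompanies normal mosquito signal, yet wildtype sequence can dominate those mosquito cultures by the last reading.

RNA will be banked at every time point. RT-PCR products will be read by Sanger sequencing and checked for mixed peaks, with input transcript and no-reverse-transcriptase controls.

Where wildtype is present, no fitness value will be assigned. We will try again from a newly verified clone, with the same sequencing.

Where only mutant is present, quantitative RT-PCR must show RNA well above the inactive-polymerase control, to exclude mere persistence of input. We will then read the remaining coding region for second-site changes.

Host comparisons will account for wildtype amplification in each line and for culture temperature. A pair will be called dispensable or host-specific only if the replicated RNA retains both alanines, and active constructs lacking that evidence will be listed as unresolved.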